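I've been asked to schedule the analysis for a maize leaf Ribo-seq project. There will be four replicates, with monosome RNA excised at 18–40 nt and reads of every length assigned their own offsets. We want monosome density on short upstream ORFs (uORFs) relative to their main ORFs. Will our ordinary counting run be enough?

A ratio taken after size selection makes me ask whether the two regions lose different shares of their fragments. With a 27–36 nt cut they could, because the 21–25 nt footprints from vacant A-sites are discarded, and these can concentrate near start codons. Short uORFs would probably be undercounted, although labs' results are mixed and I'd have to check by how much.

For that to happen, the short class must fall outside the window. Ours runs from 18 to 40 nt, which holds both classes, and the pipeline counts them all. There is no excluded class to correct for. I'll book the ordinary run and calculate per-codon densities and ratios for each replicate.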